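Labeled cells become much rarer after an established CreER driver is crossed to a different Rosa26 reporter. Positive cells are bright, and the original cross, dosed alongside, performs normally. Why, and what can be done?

The new reporter is most likely harder to recombine. Even at Rosa26, reporters differ in loxP spacing and cassette design, and a brief pulse of CreER activity can switch over ten times more cells with one than another. Ai9 and Ai14 are especially sensitive and Confetti much less so. Brightness is no guide, as the dim R26R-EYFP can label far more cells than mTmG, though that ranking may not hold for every driver. Each cell either switches or doesn't, which explains the rare but bright positives, and your parallel cross clears the tamoxifen.

Increase the number of doses first, if your labeling window allows, for example to five daily injections of 75 to 100 mg/kg in adults. If you already do that, add a second course or two to four weeks of tamoxifen chow, watching body weight. Compare regimens in about three mice each, a week after dosing ends. A rise in labeling supports this explanation.

Less likely, the driver has become weaker in the new cross through silencing or genetic background. Suspect this if labeling varies by breeder or litter. Confirm the genotypes, compare CreER expression in tissue you already have, and restart from a proven breeder if it is reduced. The decisive test is a mouse carrying one copy of each reporter, provided you can separate their colors, since both then see identical Cre activity.

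If you need near-complete labeling and extra dosing falls short, return to the original reporter or use Ai14, with an oil-only control for leak. For clonal analysis, the sparse cross may be worth keeping. Don't use it to exclude a lineage, because a real descendant population can seem absent while others are brightly labeled.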